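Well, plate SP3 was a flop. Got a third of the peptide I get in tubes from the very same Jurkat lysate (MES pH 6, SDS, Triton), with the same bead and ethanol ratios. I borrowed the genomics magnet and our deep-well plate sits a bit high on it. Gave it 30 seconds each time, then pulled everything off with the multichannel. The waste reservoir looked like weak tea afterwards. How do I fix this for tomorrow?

That weak tea was almost certainly your beads, carrying the protein with them. The raised plate weakens the pull, and 30 seconds wasn't enough.

1. Use a plate that seats fully, or borrow a deep-well magnet. A PCR plate works if your volumes fit.
2. Allow at least two minutes per separation, and about five after binding, until the liquid is clear.
3. Aspirate slowly, away from the beads, leaving 5 to 10 µL until the final wash. Check the tips against white paper and return anything brown.
4. Collect supernatants in a spare plate so escaped beads are recoverable.

Try a few wells with just beads, buffer and ethanol today, putting the waste on your tube magnet. If an obvious pellet still forms, use tubes tomorrow.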